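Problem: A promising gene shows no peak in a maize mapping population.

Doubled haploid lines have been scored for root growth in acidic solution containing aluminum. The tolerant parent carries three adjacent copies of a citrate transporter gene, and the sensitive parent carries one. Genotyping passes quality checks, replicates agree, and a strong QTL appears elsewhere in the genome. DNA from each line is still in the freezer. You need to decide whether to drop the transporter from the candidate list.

Adding markers around the gene is the customary fix, but it only sharpens your knowledge of ancestry. A tandem array may gain or lose units while the surrounding haplotype stays intact. Lines labeled as having three copies may then have fewer, diluting the comparison.

Check: Use quantitative PCR on the stored DNA to obtain a count for every scored line. How often arrays change is poorly established, so yours must be measured. Calculate f as the gap in mean copies between the two haplotype groups divided by the gap between the parents. Required population size scales roughly as 1/f², so an f of one third demands about nine times as many lines.

Remedy: Replace the marker with the measured count. Fit root growth against copies, the strong QTL's genotype and their interaction, and examine the dosage slope within each genotype. Repeat among lines with the tolerant parent's flanks to guard against linked variants.

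Decision: Keep the candidate unless the confidence intervals exclude a useful effect in both backgrounds. If all counts match their parental haplotypes, the original scan adequately tested the average effect.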